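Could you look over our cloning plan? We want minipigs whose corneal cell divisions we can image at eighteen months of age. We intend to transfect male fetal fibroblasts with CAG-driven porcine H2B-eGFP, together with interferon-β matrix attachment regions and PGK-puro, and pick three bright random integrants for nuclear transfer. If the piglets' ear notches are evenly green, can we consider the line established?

Picking bright clones and checking newborns is customary, but it misses late disease. This construct can cause lameness, tremor and ataxia requiring euthanasia at three to five months, possibly through excess fusion protein.

Instead, use Cas9 to insert IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, leaving out CAG, the attachment regions and PGK-puro. Cultured cells are about half as bright, which suffices for chromosome imaging, and the pigs are fertile and free of this disease through at least two years. Rebuild now, and let founders reach healthy adulthood before expanding.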